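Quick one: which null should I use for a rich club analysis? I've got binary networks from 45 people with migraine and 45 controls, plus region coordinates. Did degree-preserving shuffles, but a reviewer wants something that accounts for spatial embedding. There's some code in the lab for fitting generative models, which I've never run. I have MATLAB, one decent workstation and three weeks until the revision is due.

Use rewiring that preserves both each node's degree and, approximately, the edge length distribution. That tests whether hubs are more interconnected than their degrees and wiring distances predict. I'd leave the generative code alone, since it needs fitting and doesn't preserve the degree sequence, which a rich club test depends on.

1. Compute Euclidean distances between regions and divide each person's edge lengths into about ten bins with equal edge counts.

2. Adapt randmio_und from the Brain Connectivity Toolbox to accept a swap only when the two new edges occupy the same length bins as the two removed. Aim for about ten accepted swaps per edge, and raise the attempt limit because most proposals will fail.

3. Pilot it on two or three people. Confirm that degrees are identical, length distributions match, and overlap with the original edges has plateaued. If the networks barely change, widen the bins.

4. Generate 1,000 nulls per person, using parfor if available. Time the pilot first: at five seconds per null, the full set takes about five days on one core. Dropping to 200 is reasonable for normalisation.

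5. Divide each person's rich club coefficient by their null mean at each degree threshold, keeping to thresholds where nearly everyone has at least five to ten nodes left.

6. Compare groups on the area under that curve, or across thresholds with maximum statistic correction, using 10,000 permutations and your usual covariates. Check whether density differs between groups, since that changes what a given degree threshold means.

If swapping is too slow, Betzel and Bassett have shared MATLAB code for nulls preserving degree and edge length. A generative model is worth the effort only if the reviewer asks which wiring rules could produce the club.

Report the original and spatial nulls side by side. The normalised coefficient may well shrink, which means geometry explains part of the rich club, and a group difference can still survive that.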